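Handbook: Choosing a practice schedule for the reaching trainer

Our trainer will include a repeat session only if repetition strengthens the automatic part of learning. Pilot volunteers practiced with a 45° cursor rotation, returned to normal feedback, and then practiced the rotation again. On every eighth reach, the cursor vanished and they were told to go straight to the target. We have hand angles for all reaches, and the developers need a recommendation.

Do not base the recommendation on those occasional probes. People sometimes fail to drop their strategy, so the change between sessions is Δprobe ≈ Δimplicit + λ × Δaim, where λ is the fraction of aiming retained. Aiming returns quickly on repetition, so probes can improve while implicit adaptation is unchanged or weaker. Collect the deciding data as follows.

1. Remove trial-by-trial switching. If the trainer must allow strategies, take an aim report before every reach, keep the goal of hitting the target, and subtract reported aim from hand angle. Do this identically in both sessions, because reporting encourages aiming.

2. For a cleaner measure, clamp the cursor 15° off target for 80–100 four-target cycles per session. Explain that its direction is independent of the hand, and ask for straight reaches that ignore it.

3. Finish each session with about ten no-feedback cycles aimed at the target. Match the preceding pauses, since a minute costs roughly a quarter of the adaptation.

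4. Wash out fully, because leftovers mimic savings. After a rotation, give at least as many normal-feedback cycles as learning cycles. After a clamp, reverse it until median hand angle stays within 5° of the target for six cycles, which avoids revealing the drift. Then give at least thirty normal cycles. Check for rebound after one-minute breaks.

5. Add a first-exposure group with matched normal-feedback practice. That feedback itself suppresses later adaptation by a few degrees, which could be wrongly blamed on repetition.

6. Predefine cycles 3–7 and the last ten as windows, test two-sided because adaptation may fall, and compare curves by cluster permutation.

7. Verify clamp compliance through steady reaction times, aftereffects near late-learning levels, and denial of re-aiming.

Recommend repetition only if the gain survives. Clamps measure only recalibration and tasks differ, so compare the trainer with its clamped version.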